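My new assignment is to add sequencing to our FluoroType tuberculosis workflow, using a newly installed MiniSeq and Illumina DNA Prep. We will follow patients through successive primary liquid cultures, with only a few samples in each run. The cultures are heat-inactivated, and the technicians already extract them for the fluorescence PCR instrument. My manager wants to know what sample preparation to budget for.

I could assume that our FluoroLyse kit leaves DNA too denatured for tagmentation and budget for CTAB. That would be premature, because it can yield good libraries after purification, as alkaline GenoLyse can. I will clear the lysate, precipitate it with sodium acetate and cold ethanol, redissolve the washed pellet in 20 µL of water, and clean it with 20 µL of AMPure XP. High yield proves little, as failed Xpert buffer extracts show. Because the evidence is slim, I will screen by 600 bp PCR and compare mapping and depth against CTAB on a few cultures.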